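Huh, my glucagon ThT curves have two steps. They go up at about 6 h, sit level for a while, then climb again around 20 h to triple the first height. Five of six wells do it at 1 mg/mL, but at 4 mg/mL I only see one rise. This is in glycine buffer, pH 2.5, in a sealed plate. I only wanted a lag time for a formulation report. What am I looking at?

Most likely you're seeing two fibril forms appearing in succession. Glucagon is known to form different polymorphs depending on concentration, and they can differ greatly in ThT brightness, so triple the signal needn't mean triple the fibril.

To check, sample parallel wells on each plateau, pellet the fibrils and measure the peptide left in solution:

1. If little remains at either plateau, the first form is probably converting to a brighter one. A change in TEM appearance or tryptophan emission would support that.
2. If plenty remains at the first and it falls at the second, more material is assembling, either as a second population or after an intermediate stage.

For the report, use the first rise, since the earliest aggregation is what matters for a formulation. Take the lag where the tangent to that rise meets the baseline, well by well, and apply the same rule at 4 mg/mL. Avoid fitting one sigmoid across both steps, which gives a lag belonging to neither. Include the sixth well and show the individual traces.

You don't need to settle the mechanism to write: "At 1 mg/mL, ThT fluorescence rose at approximately 6 h, with a second increase at approximately 20 h in five of six wells. A single transition was observed at 4 mg/mL."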